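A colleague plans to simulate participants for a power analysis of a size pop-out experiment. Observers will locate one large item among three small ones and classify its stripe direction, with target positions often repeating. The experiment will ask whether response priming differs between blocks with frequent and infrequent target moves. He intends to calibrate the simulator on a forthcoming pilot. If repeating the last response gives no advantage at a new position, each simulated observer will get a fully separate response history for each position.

A simulator chosen this way could omit real transfer between positions, misstate the difference between blocks and recommend the wrong sample size. In sparse colour pop-out, a moved target gains virtually nothing from the last response but does gain from responses before it, conceivably because their remembered positions have become less distinct. Size pop-out could well share this pattern, so the pilot should test for it before the simulator is fixed.

I recommend the following revisions.

1. Decide in advance how small a repetition benefit would be negligible for the power calculation.
2. For targets whose position differs from that on the earlier trial, compute each pilot observer's switch-minus-repeat reaction time. Do this for lag 1 and, most importantly, for lags 2 to 8 pooled. If both group confidence intervals exclude a meaningful benefit, the separate histories can stay. A wide interval that merely includes zero does not qualify.
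3. Otherwise, fit an accumulation model to the complete pilot sequences, with a starting point at each position. On every trial, shrink the existing biases by a fitted factor and add a push towards the response just made. Make that push largest at the target and smaller with distance.
4. Fit two competitors, one pushing all positions equally and one pushing only the target position. Keep the size and position priming rules the same in all three, and compare AIC. The graded rule wins by a considerable margin in sparse colour search, but the pilot must supply the ranking for size.
5. Plot observed and simulated benefits over eight lags, separating positions previously occupied by a target, a distractor or nothing. Look for excess simulated transfer at lag 1 and a shortfall later, a small error that the graded rule makes with colour targets.
6. Generate observers from the supported model, including variation between people. Run the intended test on many simulated experiments at each sample size and count the proportion that detect the effect.

My decision is to approve the pilot and set the sample size after the older lags have been analysed.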